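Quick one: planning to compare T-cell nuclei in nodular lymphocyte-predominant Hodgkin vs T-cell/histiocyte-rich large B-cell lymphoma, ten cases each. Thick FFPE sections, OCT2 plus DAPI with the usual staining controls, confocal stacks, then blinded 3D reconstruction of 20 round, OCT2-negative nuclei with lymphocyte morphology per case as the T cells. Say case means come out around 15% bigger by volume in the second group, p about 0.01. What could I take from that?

You could reasonably conclude that T-cell nuclei are modestly larger in the T-cell/histiocyte-rich cases, by about 5% in diameter. Without a positive T-cell marker, I did wonder about histiocytes, since they're also OCT2-negative and more plentiful in that group. But their nuclei are typically much larger, paler and oval or folded, which is easy to see in 3D. At roughly twice the volume, about three extra in every 20 would have to pass as round lymphocytes to produce your difference, and that's unlikely with your criteria. OCT2 excludes the B cells, leaving lymphocytes that are overwhelmingly T cells. Blinded measurement and testing on case means make it a sound comparison.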